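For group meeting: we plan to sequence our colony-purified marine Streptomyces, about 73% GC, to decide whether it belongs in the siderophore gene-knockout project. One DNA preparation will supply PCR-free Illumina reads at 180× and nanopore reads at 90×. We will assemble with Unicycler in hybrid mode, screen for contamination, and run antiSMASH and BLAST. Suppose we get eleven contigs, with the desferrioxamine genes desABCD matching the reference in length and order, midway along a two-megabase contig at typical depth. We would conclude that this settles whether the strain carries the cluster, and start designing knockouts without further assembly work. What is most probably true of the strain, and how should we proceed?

Eleven contigs means the genome is unfinished, but the claim concerns the presence of one locus, so I need to ask what could make that positive finding false. High GC can distort coverage, although PCR-free libraries and 90× nanopore reads largely answer that. Streptomyces assemblies tend to break at rRNA operons, terminal inverted repeats and repetitive modular synthase genes. The desABCD genes span only about five kilobases, encode a pathway independent of those modular enzymes, and sit roughly a megabase from either contig end. Individual long reads should cover them whole.

Could they belong to another organism? Colony purification, contamination screening and typical depth within such a large contig make that remote. Using one DNA preparation also means both read sets describe the same population.

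The culture can change as it grows, since Streptomyces readily deletes and amplifies parts of its chromosome arms. But loss of this region from much of the population would lower its depth, while an extra copy collapsed in assembly would raise it. Neither is seen. Matching gene lengths and order also argue against truncation or insertion, though sequence alone cannot prove production.

Thinking ahead, secreted desferrioxamine could feed neighbouring mutants, and another siderophore could mask their phenotype. Those possibilities concern later assays, have no bearing on whether the genes are present, and give me no reason to close the remaining gaps.

I am highly confident that the strain carries an intact desferrioxamine cluster, and it is probably functional. I would include it in the project and start designing knockouts from this assembly as planned.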